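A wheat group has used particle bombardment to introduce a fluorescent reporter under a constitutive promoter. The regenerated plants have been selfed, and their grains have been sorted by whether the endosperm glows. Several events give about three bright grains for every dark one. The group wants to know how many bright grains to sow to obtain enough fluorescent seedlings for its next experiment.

The score comes from endosperm, but the experiment needs expression in seedlings.

**1. Will every bright grain give a bright seedling?**

No. Both tissues normally inherit the same inserts, yet the embryo can stay dark even with a constitutive promoter. Expect roughly a tenth fewer expressing seedlings overall. Many events lose almost none and a few lose all. That average has a narrow basis and may differ with cultivar or construct.

**2. Are the 3:1 events safe?**

Not necessarily. The ratio suggests one locus expressing in endosperm, and that locus may still be silent in embryos.

**3. How should the group set its sowing numbers?**

For each event, it should germinate embryo halves from bright and dark grains, pairing each seedling with its endosperm score. If a grains are positive in both tissues and b in endosperm only, N bright grains should yield N × a/(a+b) expressing seedlings. The group should keep several events, since extra sowing cannot rescue one whose embryos never express, and make its final selection on the seedlings.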